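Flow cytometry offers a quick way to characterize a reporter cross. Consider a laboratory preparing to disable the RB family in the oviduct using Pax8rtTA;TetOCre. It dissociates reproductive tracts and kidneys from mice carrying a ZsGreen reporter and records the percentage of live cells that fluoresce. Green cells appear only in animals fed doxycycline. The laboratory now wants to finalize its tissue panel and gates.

A cytometry panel should cover the organs that the intended mutation could damage, along with those that express the promoter. Here that adds the thymus. Its epithelium can undergo recombination in this line with no inducer present, and RB family loss can then expand it until the animal cannot breathe.

Preparation determines whether the signal is seen. Pressing a thymus through a strainer yields mostly thymocytes, which swamp the few epithelial cells released. Instead, digest the organ enzymatically, gate on live, single, CD45-negative, EpCAM-positive cells, and divide green events by all events in that gate. Set the fluorescence threshold with Cre-negative tissue. Begin with about six mice that have never received doxycycline and six treated mice of the same age. Only the former can demonstrate drug-independent activity, whose extent across colonies is not well established.

A positive result calls for a trial cohort carrying the actual mutations, both induced and uninduced. Observe respiration through the intended endpoint, and assess thymic mass and histology against Cre-negative siblings. Overgrowth requires earlier collection, a different validated driver, or organoid transplantation.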